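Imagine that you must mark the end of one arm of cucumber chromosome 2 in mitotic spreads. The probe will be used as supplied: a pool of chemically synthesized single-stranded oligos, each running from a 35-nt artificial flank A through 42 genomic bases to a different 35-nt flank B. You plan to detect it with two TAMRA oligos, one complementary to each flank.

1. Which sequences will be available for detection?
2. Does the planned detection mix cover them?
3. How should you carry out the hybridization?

Answer 1. A secondary oligo brings dye to the target by pairing with an exposed flank on a bound probe, so the strands in the probe determine which secondaries are useful. Here the genomic segment pairs with the chromosome and leaves A and B accessible. Every molecule carries these same two sequences, so there are exactly two kinds of binding site.

Answer 2. Yes, it covers both. One secondary per flank falls short when the probe is a double-stranded PCR product. Its second strand carries the reverse complements of A and B, giving four binding sequences, and on cucumber chromosomes four secondaries then paint more brightly than two. This pool, however, is synthesized as one strand and used without amplification. The reverse-complement flanks are absent, so the additional pair of secondaries would have no site on the probe, however much you added. The two planned oligos are the full set.

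Answer 3. Follow the ordinary procedure for a single-stranded paint.

First, prepare root-tip spreads and select slides with well-separated metaphase chromosomes. Premix the two TAMRA secondaries, one complementary to A and the other to B, at your normal working concentration.

Next, add the probe and secondary mix to your usual hybridization buffer of formamide, SSC and dextran sulphate. Denature the chromosomal DNA as you normally would, since the target is double-stranded and must be opened for the probe to bind. Apply the mixture, add a coverslip and hybridize overnight at 37 °C in a dark, humid chamber.

Finally, wash as usual to remove unbound oligos and counterstain with DAPI. Photograph the DAPI and TAMRA channels, and identify the marked arm from the slides made with your two planned secondaries.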